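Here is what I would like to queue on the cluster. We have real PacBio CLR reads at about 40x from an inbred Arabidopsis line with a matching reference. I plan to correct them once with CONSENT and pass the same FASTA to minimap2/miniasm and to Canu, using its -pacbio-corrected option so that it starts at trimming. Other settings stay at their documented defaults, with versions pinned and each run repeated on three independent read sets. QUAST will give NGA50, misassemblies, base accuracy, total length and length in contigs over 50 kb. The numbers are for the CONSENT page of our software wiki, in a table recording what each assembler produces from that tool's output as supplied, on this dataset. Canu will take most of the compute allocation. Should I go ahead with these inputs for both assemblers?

CONSENT's output will probably not be uniformly corrected. Stretches with good overlap support get a consensus, while poorly supported ones can stay close to raw CLR accuracy, and the two assemblers will treat those differently. Canu expects low error rates under -pacbio-corrected, so it may trim or discard sequence that minimap2 and miniasm retain. The same FASTA could therefore yield different effective coverage, and starting from 40x, that might cost Canu some contiguity.

That would matter if you were ranking the assemblers at their best, or measuring the accuracy of only the corrected bases. Your table, though, records what each produces from CONSENT's output as supplied. Any sequence lost along the way is part of that result, and filtering the reads first or letting Canu correct them again would answer a different question. Total length and length in contigs over 50 kb should also expose an assembly that looks accurate because it kept only the easy regions.

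Miniasm has no consensus step, so I expect its base accuracy to stay near that of the corrected reads, while Canu's should be higher. That too is something a reader of the page would want to see. The inbred line and matching reference largely remove the risk of heterozygosity or strain differences being scored as assembly errors, and three independent read sets will indicate whether a gap in NGA50 exceeds the variation between samples.

As for the allocation, starting Canu at trimming is the appropriate entry point for corrected but not fully trimmed reads, and it already skips the costly correction stage. I am confident the design supports the table you describe. Yes, go ahead and queue both assemblers with those inputs.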